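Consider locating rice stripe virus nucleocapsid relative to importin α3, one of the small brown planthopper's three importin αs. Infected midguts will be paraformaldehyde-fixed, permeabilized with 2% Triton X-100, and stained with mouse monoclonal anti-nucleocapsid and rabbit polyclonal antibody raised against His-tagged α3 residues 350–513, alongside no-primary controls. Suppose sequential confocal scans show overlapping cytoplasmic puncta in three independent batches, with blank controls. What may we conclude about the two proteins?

Two-colour immunofluorescence identifies proteins only as well as each antibody distinguishes its target from everything else in the tissue. Sequential scanning makes bleed-through unlikely, and blank no-primary controls argue against gut autofluorescence and nonspecific secondary binding. Neither tests what the rabbit antibody recognises.

Reading a polyclonal stain as one protein works best when the immunogen has no close relatives in the sample. Here there are two. Residues 350–513 of an importin α cover the last armadillo repeats and the tail, including conserved surfaces that bind nuclear localisation signals and the export receptor CAS. The tail is more divergent, but a fragment of 164 residues is likely to share several epitopes with the other importin αs, and nothing described removes antibodies against them. These housekeeping transport proteins are probably also present in midgut. Even modest cross-reactivity could account for the puncta if a relative is abundant or concentrated with nucleocapsid, and the same misassignment would recur in every batch. Its extent cannot be known without testing, but it is too plausible to dismiss.

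The 2% Triton is a smaller concern. It could extract some soluble protein and make the remainder look more punctate, but it follows crosslinking and is unlikely to create the overlap by itself. Overlap does, however, mean only proximity within a few hundred nanometres, which falls short of binding.

The supported conclusion is that nucleocapsid colocalises in the cytoplasm with material recognised by the antiserum, probably one or more importin αs. It cannot yet be assigned to α3 specifically. That requires testing the antibody against equal amounts of all three recombinant proteins, without the shared His tag, and showing that α3-specific RNAi removes the staining while the other two remain expressed. If it cross-reacts, it should be absorbed against the relatives or replaced with an antibody to a unique α3 peptide.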